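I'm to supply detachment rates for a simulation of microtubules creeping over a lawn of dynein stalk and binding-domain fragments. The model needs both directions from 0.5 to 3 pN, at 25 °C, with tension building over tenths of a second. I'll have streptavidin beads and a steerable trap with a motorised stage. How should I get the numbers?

My instinct is to jump to each force and time release. But then I'd be measuring after abrupt loading and predicting gradual loading. Rates transfer between the two only if the bond's past doesn't matter.

For this fragment it may well matter. Jumps inflate forward release, possibly through the loading spike, giving an asymmetry absent from slow ramps. My simulated lawn would slide too easily one way, and we'd think the protein was a ratchet.

So any directional bias in the model must come from slow ramps. I'll fix the trap, sweep the stage at 5–6 pN/s, and use attachments that begin unloaded. Line fits to the last 200 ms before rupture will give the real loading rate. Multiplying that by the rupture-force probability density and dividing by the surviving fraction gives each direction's detachment curve, which I'll hand over with bootstrap intervals.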